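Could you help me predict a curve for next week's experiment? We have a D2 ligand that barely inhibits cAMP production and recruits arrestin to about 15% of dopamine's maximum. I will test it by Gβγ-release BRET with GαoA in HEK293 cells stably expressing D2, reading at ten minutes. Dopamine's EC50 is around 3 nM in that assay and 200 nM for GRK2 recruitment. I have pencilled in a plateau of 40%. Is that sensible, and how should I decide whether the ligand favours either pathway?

Pencil in 95-100% of dopamine's maximum. Dopamine is nearly seventy times more potent at your GαoA sensor than in GRK2 recruitment, which points to a large receptor reserve. A little receptor activation can therefore saturate the sensor, even with a ligand that looks inactive in cAMP. Adjusting a small response moderately upwards misses this ceiling.

1. Run a dilution series up to about 10 µM and leave the fitted maximum free. Expect a full-height curve, but do not give your ligand dopamine's seventyfold gain in potency. A weak agonist's EC50 usually moves less between assays.

2. Put dopamine and aripiprazole on the same plate. Findings differ among laboratories, and lower expression, earlier reads or native tissue may restore partial responses, so confirm dopamine's potency yourself. If aripiprazole matches dopamine's maximum, these plateaus cannot rank efficacy.

3. Rank efficacy with Gαi1 activation or arrestin recruitment, which are less amplified. Read everything at ten minutes, since binding kinetics can mimic bias. Hold GRK2 levels constant, because extra GRK2 raises arrestin recruitment.

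4. Fit each pathway globally to the operational model:

   Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

   A is concentration, τ is efficacy and KA is the functional dissociation constant. Share the system maximum Em and slope n across agonists. With n = 1, the fractional plateau is τ/(1 + τ), so efficacies of 10 and 100 give 91% and 99%.

5. Subtract dopamine's log(τ/KA) from your ligand's within each pathway. Claim bias only if these differences differ significantly between pathways, and check the claim using Gαi1 as well as GαoA. An undetectable response leaves bias unquantified.

A full GαoA curve beside your 15% arrestin response could easily come from an unbiased weak agonist.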